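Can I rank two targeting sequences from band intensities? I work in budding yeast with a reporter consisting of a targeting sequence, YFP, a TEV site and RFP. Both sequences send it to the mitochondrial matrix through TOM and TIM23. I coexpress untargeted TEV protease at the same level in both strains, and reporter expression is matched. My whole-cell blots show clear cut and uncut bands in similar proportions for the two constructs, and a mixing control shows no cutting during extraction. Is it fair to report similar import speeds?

The standard treatment sets the cleaved fraction to c = k_cut/(k_cut + k_import), and its weak point is the assumption that cutting ends at import. That can fail in peroxisomes, which admit folded proteins with partners attached. There the protease probably accompanies its substrate inside, making different tags look alike on a blot, and you would need to image where the untagged fragment lands.

Your reporter goes through TOM and TIM23, though. It must unfold to pass, so it cannot carry a bound protease with it, and your protease has no presequence of its own. Go ahead with the blots.

Quantify the bands within the detector's linear range, using an antibody against one of the fluorescent proteins. Calculate c as cut signal divided by cut plus uncut signal. Count full-length reporter that has merely lost its presequence as uncut. Then calculate k_import/k_cut = (1 − c)/c for each construct across independent cultures.

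Your protease level and cleavage site are shared, so those ratios compare import directly. If they agree, report similar import speeds within your replicate uncertainty.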